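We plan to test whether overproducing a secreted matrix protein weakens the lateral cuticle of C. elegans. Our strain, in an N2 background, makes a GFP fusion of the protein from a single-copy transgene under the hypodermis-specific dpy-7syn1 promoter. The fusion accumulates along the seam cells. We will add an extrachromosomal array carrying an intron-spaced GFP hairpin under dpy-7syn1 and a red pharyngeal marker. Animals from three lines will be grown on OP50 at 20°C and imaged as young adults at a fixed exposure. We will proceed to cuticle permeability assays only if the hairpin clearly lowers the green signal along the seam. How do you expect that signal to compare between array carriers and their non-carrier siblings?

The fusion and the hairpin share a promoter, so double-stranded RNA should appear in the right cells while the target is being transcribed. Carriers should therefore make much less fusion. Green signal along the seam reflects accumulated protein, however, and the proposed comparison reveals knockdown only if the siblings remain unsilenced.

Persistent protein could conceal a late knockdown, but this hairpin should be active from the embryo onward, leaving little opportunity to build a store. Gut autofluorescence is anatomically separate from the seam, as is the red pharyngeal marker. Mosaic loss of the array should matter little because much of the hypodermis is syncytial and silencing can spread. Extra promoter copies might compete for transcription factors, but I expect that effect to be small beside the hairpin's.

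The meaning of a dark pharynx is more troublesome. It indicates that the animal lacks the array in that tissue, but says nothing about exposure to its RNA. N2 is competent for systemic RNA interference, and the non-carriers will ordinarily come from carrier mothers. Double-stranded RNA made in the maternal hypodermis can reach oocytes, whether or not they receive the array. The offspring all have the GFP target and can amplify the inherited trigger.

Could that inherited trigger rival the hairpin itself by the time of imaging? A non-carrier receives a limited supply in the egg and then grows through four larval stages with no fresh source. Inherited silencing of somatic genes tends to be partial and poorly maintained. A carrier receives the same maternal supply and also keeps making double-stranded RNA from many gene copies, inside the very cells that transcribe the fusion. Maternal transfer could therefore narrow the gap, but it is unlikely to close it.

Nor does the comparison require silencing to reach the seam cells. The protein collects beside them, but its message is made in the hypodermis, and destroying it there cuts off the supply wherever the protein would have settled.

I expect most carriers to show clearly less green signal along the seam than their non-carrier siblings, with some variation among animals and lines. I am confident of the direction, although only the images can give the size. Go ahead as planned, and move on to the permeability assays once the drop is seen. Setting the fixed exposure on the original fusion strain is a cheap way to notice any dimming of the siblings.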